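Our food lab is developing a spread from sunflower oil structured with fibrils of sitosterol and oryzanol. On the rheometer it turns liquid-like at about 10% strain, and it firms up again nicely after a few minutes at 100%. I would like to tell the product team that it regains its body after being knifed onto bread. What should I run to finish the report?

You still need a knife-sized deformation. Fibrillar gels can flow at 100% without being destroyed, then lose most of their stiffness after several hundred percent, which spreading easily reaches.

Load separate fresh portions for 100% and 700%. Measure the initial G′ at a small, linear strain, then give each three cycles of 10 minutes' shearing and 50 minutes' recovery. Report recovered G′ as a percentage of the initial value, and base your claim on the 700% run. Your spread may prove tougher than other gels. If it fails, repeat at another gap to check for slip.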